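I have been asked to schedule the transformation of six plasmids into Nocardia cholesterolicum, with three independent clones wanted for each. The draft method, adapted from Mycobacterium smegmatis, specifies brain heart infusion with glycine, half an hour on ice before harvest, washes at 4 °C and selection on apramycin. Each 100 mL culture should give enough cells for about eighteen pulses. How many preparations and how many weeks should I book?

Eighteen pulses suggests that one culture would do, but that arithmetic assumes a yield per pulse, and the yield depends on steps tuned for a different organism. When borrowed handling makes cells gather into lumps, the volume of suspension stops being a guide to its usefulness. The inner cells probably see little DNA and get an irregular share of the pulse.

Here the suspect steps are the icing and the 4 °C washes. If they leave me only a few colonies from an entire preparation, I will have booked far too little time. Each repeat costs three to five days on plates, and I might start blaming individual constructs for chance blanks.

So the wash comes before the calendar. This species can clump badly and transform poorly when washed cold, and it gives fewer clumps and many more transformants when washed at room temperature. With evidence from a single strain, I can't put a multiplier on that.

I'll delete the pre-harvest icing, spin at 15 °C, and use room-temperature liquids for three water washes and one 10% glycerol wash, looking at every resuspension. Only the final 0.75 mL goes on ice, for immediate use. I'll book one week for a pilot done this way, and set the number of fresh preparations from its colonies per pulse, provided that the cells stay dispersed.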